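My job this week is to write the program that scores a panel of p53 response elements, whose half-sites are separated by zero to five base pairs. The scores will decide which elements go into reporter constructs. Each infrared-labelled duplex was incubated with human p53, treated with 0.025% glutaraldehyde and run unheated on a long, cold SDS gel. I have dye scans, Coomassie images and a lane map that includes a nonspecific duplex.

A quick script would look for DNA only at the bottom, discard the upper fluorescence as background, and rank the elements by Coomassie. That would throw away the binding signal. Glutaraldehyde is poor at reacting with duplexes, but lightly fixed p53 still brings them along through SDS in the cold. The upper dye bands mark DNA-bearing assemblies of readable size, whereas stained ladders can form with no DNA at all. Free probe may have left these gels entirely.

I will align the two images, put one window on the tetramer at about 260 kDa, and put another on the double tetramer. After subtracting local background, the program will divide double-tetramer dye by single-tetramer dye.

For orientation, I expect a little under 0.6 with adjacent half-sites, about 0.4 with one intervening base pair, and a quarter or less with longer spacers. Nonspecific DNA also lights the single tetramer, so that band alone earns no credit.

I will shortlist elements scoring clearly above the nonspecific lane and request competition checks. The score cannot be called an affinity, because nobody knows what fraction of bound DNA survives the run.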